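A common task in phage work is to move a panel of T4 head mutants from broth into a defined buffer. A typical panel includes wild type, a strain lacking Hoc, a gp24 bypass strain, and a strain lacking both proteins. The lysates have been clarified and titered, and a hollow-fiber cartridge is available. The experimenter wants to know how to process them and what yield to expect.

Plaque counts measure infectivity, which a retained particle may have lost. Although Hoc matters little for heat or pH tolerance, T4 lacking both gp24 and Hoc can be inactivated during hollow-fiber processing, so wild-type yields may overestimate its recovery. Exchange this strain by gravity size exclusion into the final buffer, collecting the void-volume peak. Evidence is limited and establishes no safe pressure. Pump it only after repeated pilots, alongside wild type and an unpumped control, deliver enough infectious phage. Calculate recovery as (output titer × output volume)/(input titer × input volume).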